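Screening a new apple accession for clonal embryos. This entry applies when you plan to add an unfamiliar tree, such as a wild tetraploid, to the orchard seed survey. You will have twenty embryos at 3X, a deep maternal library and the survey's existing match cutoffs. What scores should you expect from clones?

1. Include two 3X replicates of the mother, for about 10% extra cost. Most apples score normally, but some tetraploids can lose over ten points of homozygous match through genotyping error, making clones appear outcrossed.

2. Score both against her deep library first. If her own DNA fails, her embryos' failure cannot establish outcrossing.

3. Retain the existing cutoffs if her replicates resemble the survey's others, because the calibration then fits her.

4. If both remain low, calibrate her separately. Lower cutoffs may still misclassify embryos, so obtain cytometry or deeper genotypes before reporting.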